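A disabled molecule often keeps enough activity to do its job. Antibodies stripped of their sugars can seem inert in binding tests, yet at high doses still direct sensitive immune cells to kill, possibly through many weak contacts acting together.

Similarly, a gene trap, an insertion meant to silence a mouse gene, can spare retinal cells that true deletion affects, probably because some function survives. In both cases, a reduction passes for a removal.

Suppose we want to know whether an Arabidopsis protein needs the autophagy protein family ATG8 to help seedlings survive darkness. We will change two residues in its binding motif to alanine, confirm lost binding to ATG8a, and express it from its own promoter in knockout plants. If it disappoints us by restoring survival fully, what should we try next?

Here too, a small alteration is declared complete on one narrow test. The ATG8a assay resembles the antibody's binding test, and the surviving seedlings resemble the spared retinal cells. Eight other ATG8s remain unexamined, so a real requirement could be dismissed.

In mammalian cells, a double-alanine mutant can lose binding to one ATG8, LC3B, while keeping most of the six and working normally, possibly through contacts beside the motif. That evidence comes from one protein, so in plants it is a suspicion. To check it, build a deletion of about ten residues covering the motif's core and C-terminal flank, avoiding folded domains. Test both mutants against all nine ATG8s, confirm normal abundance and location, and repeat the rescue with both.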